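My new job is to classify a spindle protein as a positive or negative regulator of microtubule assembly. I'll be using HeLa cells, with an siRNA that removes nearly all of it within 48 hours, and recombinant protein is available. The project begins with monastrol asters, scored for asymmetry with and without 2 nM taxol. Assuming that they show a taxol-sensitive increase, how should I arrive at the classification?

Incomplete knockdown would be most people's concern, but this siRNA leaves very little behind.

I need to choose between two opposites, starting from a readout whose origin is poorly understood. Unless the opposites predict different outcomes, no amount of careful scoring will separate them.

They may well predict the same asters. Custom says that rescued asymmetry means a lost growth inhibitor, but it can also appear when an assembly promoter is removed. I could therefore file a positive regulator as a negative one. Reports from other labs are mixed and the cause is unknown, so I must test this for my own protein.

The asters will count as evidence of involvement, and the classification will come from independent assays. In cells, I'll measure prometaphase spindle regrowth after an hour on ice, with a time-zero sample. In vitro, I'll follow absorbance at 340 nm with 1 µM protein and 1 mM GTP at 37 °C, using tubulin levels both below and above what controls need to assemble, and look for filaments under the microscope. If depletion slows regrowth and the protein drives polymerisation, I'll call it a positive regulator, whatever the asters suggested.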